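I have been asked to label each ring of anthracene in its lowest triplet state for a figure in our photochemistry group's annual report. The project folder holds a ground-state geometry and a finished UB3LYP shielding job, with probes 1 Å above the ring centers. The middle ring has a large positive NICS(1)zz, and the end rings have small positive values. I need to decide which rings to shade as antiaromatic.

I cannot shade the end rings yet. In small acenes, UB3LYP puts T1 NICS(1)zz roughly 10–30 ppm above full π-space CASSCF, even with ⟨S²⟩ near 2. That can make a nonaromatic ring look antiaromatic. Fourteen π electrons in fourteen orbitals is affordable, so I will run state-optimized CASSCF-GIAO/6-311G(d) in Dalton at this geometry and take my labels from that. If I cannot get the computer time, I will repeat the existing job with UHF, which usually errs the other way. Matching labels can stay, while modest values straddling zero mean probably nonaromatic.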